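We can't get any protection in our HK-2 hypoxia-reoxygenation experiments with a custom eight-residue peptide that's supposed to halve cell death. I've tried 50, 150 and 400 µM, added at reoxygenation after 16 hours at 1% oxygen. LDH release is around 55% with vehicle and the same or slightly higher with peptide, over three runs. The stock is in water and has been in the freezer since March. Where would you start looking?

I'd start by checking that you have the same peptide as the original study, then test a fresh solution added before hypoxia. Three flat runs across that range make further dose adjustments unpromising. These are my suspects, in order.

1. The peptide may arrive too late. If most death occurs during the 16 hours of hypoxia, there is little left to rescue. Measure LDH at the end of hypoxia and separately after reoxygenation. If most is released early, pretreat or shorten hypoxia to 8 to 12 hours.
2. The molecule may differ. Compare your certificate with the paper for acetylation, amidation, D-residues, cyclisation or an uptake tag, which takes ten minutes. Standard orders come with free ends, which are degraded faster, and as the TFA salt, which might explain the slightly higher LDH. Reorder any mismatch in the published form, preferably as the acetate.
3. The stock may have deteriorated. This moves to the top if it contains cysteine, methionine or tryptophan, or has been thawed repeatedly. Dissolve fresh powder, correct for net peptide content and keep single-use aliquots at -80 °C. If you have no powder, LC-MS will reveal oxidation or cleavage.

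For the next run, compare old and fresh stock at 150 and 400 µM, given either at reoxygenation only or from an hour before hypoxia onwards, replenishing at the medium change. Include vehicle, a normoxic plate with peptide alone, and a positive control, ideally the paper's. Otherwise, 1 µM ferrostatin-1 or 2 mM N-acetylcysteine is worth trying. Give each plate its own full-lysis wells, because hypoxia changes both cell number and LDH content.

If only pretreatment works, it's timing, and if only fresh stock works, it's storage. If nothing protects, soften the insult to about 30 to 40% release. If the control protects but fresh, verified peptide doesn't, ask the authors for some of theirs before concluding that it doesn't work in your model.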